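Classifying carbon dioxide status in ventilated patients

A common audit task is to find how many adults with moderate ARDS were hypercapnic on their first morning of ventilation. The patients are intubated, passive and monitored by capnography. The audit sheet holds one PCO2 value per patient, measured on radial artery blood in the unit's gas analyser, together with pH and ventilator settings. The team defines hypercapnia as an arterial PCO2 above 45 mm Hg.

Begin by checking where the numbers came from. Underestimation arises when ordinary end-tidal gas stands in for arterial blood. In ARDS, that reading can be around 10 mm Hg too low, probably in part because lung gas mixes and empties incompletely. In suitable patients, a 10-second inspiratory hold followed by a 4-second expiration can close the average gap.

Here the values were measured in arterial blood, so there is no gap to close. Use them as recorded. No ventilator manoeuvre is needed, and adding an offset would wrongly label some patients hypercapnic.

Apply the usual checks for sampling problems, such as air bubbles, dilution with flush solution or delayed analysis, and confirm that each sample belongs to the specified morning. Count the patients whose PCO2 exceeds 45 mm Hg and divide by the number with a valid result. Report this proportion with a 95% binomial confidence interval, such as the Wilson interval, and state how many results were missing. Each patient contributes once, so no adjustment for repeated measurements is required. Present pH and ventilator settings alongside to aid interpretation.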